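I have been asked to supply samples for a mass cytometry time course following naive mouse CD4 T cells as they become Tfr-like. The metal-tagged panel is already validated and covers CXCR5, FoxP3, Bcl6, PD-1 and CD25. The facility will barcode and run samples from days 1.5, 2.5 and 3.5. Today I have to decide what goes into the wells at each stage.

My instinct is to assign a signal to each marker, using IL-2 for FoxP3 and IL-6 plus IL-21 for CXCR5. But extra IL-2 represses CXCR5, and the other two strip away newly induced FoxP3. They can give a fleeting double-positive population, so my earliest sample could look encouraging while the series actually tracked FoxP3 loss. Anti-IL-2 would cost me FoxP3 too.

I really need just one condition throughout, because TGF-β turns on both markers and endogenous IL-2 is enough. I will prepare parallel wells for each harvest, coated with 2 µg/mL each of anti-CD3 and anti-CD28, holding 4×10⁴ cells in 200 µL. At time zero they get TGF-β, initially 5 ng/mL, with anti-IFN-γ and anti-IL-4 at 10 µg/mL apiece. I will add nothing afterwards and will not replate.

I expect mostly FoxP3 alone at first, then perhaps 40% or more double-positives by day 3.5. That timing is known from only one laboratory, so I will check it by ordinary flow cytometry before using the metal panel.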